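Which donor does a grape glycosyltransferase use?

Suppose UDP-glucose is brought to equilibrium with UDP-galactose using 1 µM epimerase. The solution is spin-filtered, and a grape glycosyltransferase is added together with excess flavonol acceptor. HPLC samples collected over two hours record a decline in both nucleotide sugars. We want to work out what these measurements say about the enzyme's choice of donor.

Each curve records the sum of all reactions making and consuming that isomer. Let the transferase use only A, while epimerase survives filtration at concentration E. Below saturation, the other isomer obeys

d[B]/dt = aE[A] − bE[B],

where a and b are the epimerase's kcat/Km values in each direction.

When the transferase keeps A scarce, B decays with a half-life approaching 0.69/(bE). An illustrative 1% carryover, with b = 100,000 per molar per second, gives roughly 12 minutes. Thus B disappears without being accepted. Actual carryover is uncertain, having been inferred in only one system.

At equilibrium the two terms cancel for any E, so detecting activity requires unbalancing them. Add fresh UDP-glucose to transferase-free filtrate and monitor it for two hours. If it epimerises, remove the activity differently, check sugar integrity, and retest.

The model also sends all consumed material into A's product. Therefore, resolve glucoside from galactoside over time, confirm each using pure donor, and balance products against losses, corrected with a transferase-free control. Accept B as a donor only when its product forms without interconversion.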